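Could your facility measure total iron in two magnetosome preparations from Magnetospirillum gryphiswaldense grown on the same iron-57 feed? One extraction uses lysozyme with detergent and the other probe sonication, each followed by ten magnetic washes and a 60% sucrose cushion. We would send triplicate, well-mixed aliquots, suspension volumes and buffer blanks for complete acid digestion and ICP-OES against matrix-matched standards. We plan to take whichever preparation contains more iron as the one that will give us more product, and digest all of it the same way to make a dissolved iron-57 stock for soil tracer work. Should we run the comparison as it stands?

What counts as product here? It is dissolved iron-57. So do broken chains, stripped membranes or damaged crystals matter? No, because digestion destroys them all. Cellular iron carried along with the magnetosomes came from the same feed and is equally useful.

Could foreign iron inflate one result? ICP-OES would not distinguish it from the tracer, so I need to consider the sources. Sonicator tips shed metal, but they are usually titanium alloy with very little iron. That should be tiny beside a magnetite pellet. Ten magnetic washes should remove most soluble iron from the lysis reagents, and your blanks cover the buffer. I expect nearly identical enrichment in both preparations.

Does the isotope upset calibration? Ordinary ICP-OES responds essentially equally to each iron isotope, atom for atom. Standards of natural composition will understate the mass of highly enriched iron-57 by about two percent. That applies to both samples and cannot change their order.

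Could sampling or residues skew things? Magnetosomes clump and settle, but well-mixed triplicates will reveal the scatter. Complete digestion and matched standards should handle leftover sucrose and detergent. You will also digest the bulk the same way, so the aliquots represent what you will actually recover.

Yes, run the comparison as it stands. I am confident that total iron is the right measure for this purpose. Multiply each blank-corrected suspension concentration by its volume, and take the preparation with the larger total.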